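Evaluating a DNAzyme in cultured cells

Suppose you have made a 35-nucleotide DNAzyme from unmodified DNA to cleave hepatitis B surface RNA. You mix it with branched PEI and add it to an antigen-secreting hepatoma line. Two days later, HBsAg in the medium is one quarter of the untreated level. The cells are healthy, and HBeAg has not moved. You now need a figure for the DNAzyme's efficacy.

Reporting 75% would credit the DNAzyme with suppression that may need no cleavage. Short DNA bound to branched PEI can itself remove about half the secreted HBsAg without affecting viability or HBeAg. Neither ingredient alone reveals this, nor does PEI with plasmid.

Prepare non-targeting complexes with the same length, strandedness, backbone, dose and PEI-to-DNA ratio. Divide the DNAzyme signal by their signal and subtract from one. If they read 50% of untreated, specific knockdown is 50%, assuming the effects multiply. Report both readings, and confirm with another carrier.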